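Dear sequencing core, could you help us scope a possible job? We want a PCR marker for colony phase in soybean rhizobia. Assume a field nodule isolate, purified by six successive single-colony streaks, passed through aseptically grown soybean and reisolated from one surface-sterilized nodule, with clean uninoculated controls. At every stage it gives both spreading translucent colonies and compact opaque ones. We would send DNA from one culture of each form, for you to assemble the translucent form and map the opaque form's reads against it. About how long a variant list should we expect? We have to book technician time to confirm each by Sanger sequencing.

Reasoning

If these are two phases of one clone, the list should be tiny. A genome of around nine million bases, mutating at no more than about one base in a billion per generation over a few hundred generations, gives zero to a few differences, plus the switch itself. But that assumes the purification produced a clone.

Six streaks sound decisive. If each independently had a one in ten chance of carrying a companion, only one mixture in a million would survive. Yet soybean rhizobia make abundant polysaccharide and can adhere in clumps, so a colony need not begin with one cell. If two lineages stick together, every streak fails for the same reason, and 90% carryover per round leaves about half still mixed. A nodule can also house two strains. Surface sterilization and clean controls exclude outside contaminants, but not a partner already in the inoculum.

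Would switching explain the plates better? A rate of one in ten thousand per division, over roughly 25 generations of colony growth, gives only a few variants per thousand cells. Seeing both forms readily on every streak requires much faster switching or strong selection. That is possible, but nothing here shows that a verified single cell produces both, and a field nodule is a natural source of a mixture.

I therefore lean, without certainty, toward two distinct lineages traveling together. Just 1% divergence would mean about 90,000 differences, and different species would give hundreds of thousands, with many unmapped reads.

I would plan for tens of thousands of variants or more and book no Sanger time yet. Assemble both forms separately and compare their overall identity first. Near identity would justify confirming a handful of candidates, while substantial divergence would mean the PCR marker identifies strains rather than phases.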